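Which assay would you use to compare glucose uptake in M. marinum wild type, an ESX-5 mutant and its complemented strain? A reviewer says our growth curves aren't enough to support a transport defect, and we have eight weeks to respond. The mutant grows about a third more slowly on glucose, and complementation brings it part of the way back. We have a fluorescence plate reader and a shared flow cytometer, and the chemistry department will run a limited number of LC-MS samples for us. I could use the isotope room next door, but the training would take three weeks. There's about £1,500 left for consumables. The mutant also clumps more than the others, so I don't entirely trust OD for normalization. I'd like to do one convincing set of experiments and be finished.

I would measure initial uptake of carbon-14 glucose, and book the isotope training today. It directly addresses the reviewer's objection, and you would still have five weeks for a pilot and the main experiment. A small vial, filters and scintillant should fit your budget, but confirm the price, delivery time and permission to use live M. marinum in that room now.

While training, practice the filtration with unlabeled cells. Grow all three strains to mid-log phase at 30°C in a medium where their growth is most similar, then wash and resuspend them in carbon-free medium with 0.05% tyloxapol, since Tween can supply carbon. Disperse clumps the same way for every strain. Normalize to total protein from bead-beaten aliquots, washed free of albumin, because clumping distorts CFU as well as OD.

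If the mutant lacks a core ESX-5 gene, check permeability during those weeks too. These genes are normally essential, so viable mutants may have an unrelated envelope leak, even with normal PDIM, that could mask an uptake defect. Compare triplicate lawns of all three strains using discs with 200 µg ampicillin and 25 µg clavulanic acid. Larger zones in both mutant and complement, with PE_PGRS secretion restored, suggest such a leak. In that case, compare uptake between those two and limit your claim to that background. If the mutant carries mspA, your wild type needs it too.

Start the uptake assay with about 20 µM glucose at 0.5 to 1 µCi/ml, sampling at 1, 2, 5, 10 and 20 minutes. Collect cells on 0.45 µm filters, wash immediately with cold buffer, and count. Use the pilot to find the linear range, extending the times if uptake is slow, and include killed cells for background binding. Then compare slopes from at least three independent cultures on separate days. Add a tenfold higher glucose concentration, and if affordable an unrelated substrate such as glycerol, to show whether the defect is general.

Partial rescue of uptake would match your growth data, but attribute only the rescued part to ESX-5. Describe the result as reduced glucose uptake, since whole-cell assays cannot fully separate transport from metabolism. If rates are equal, withdraw the transport claim.

If isotope access falls through, use a short carbon-13 glucose pulse with rapid quenching and LC-MS, agreeing the sample numbers with chemistry first. An enzymatic assay of glucose depletion is cheaper, but measures consumption and is only supporting evidence. I would skip 2-NBDG, because it may not follow glucose's route into the cell, and clumping would compromise the flow cytometry.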